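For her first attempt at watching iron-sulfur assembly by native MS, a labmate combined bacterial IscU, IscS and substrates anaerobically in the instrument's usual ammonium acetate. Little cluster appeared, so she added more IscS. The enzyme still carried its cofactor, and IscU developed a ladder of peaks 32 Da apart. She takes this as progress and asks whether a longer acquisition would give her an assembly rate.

These spectra come from a reaction that proceeds inside the syringe, so the electrospray buffer helps set its speed. Acetate inhibits IscS-driven assembly even when the cofactor stays bound, although the mechanism is unsettled. Recording for longer would only time an inhibited reaction. Her ladder reflects sulfur adducts, which extra enzyme encourages and which form even without iron.

The main repair is to transfer both proteins into deoxygenated 200 mM ammonium formate, pH 8.0. She should use just 0.2 µM IscS to start a mixture of 10 µM zinc-depleted IscU, 50 µM L-cysteine, 20 µM ferrous ammonium sulfate and 2 mM DTT.

Formate will not restore full activity, so her next measurement belongs in a spectrophotometer. Dividing the initial 456 nm slope in formate by that of a matching anaerobic reaction in 50 mM Tris, 150 mM NaCl, pH 8.0, estimates how much remains. Afterward she can spray a new reaction, follow the share of IscU that has gained 174–176 Da, and compare its rise with the absorbance curve. The resulting rate is suitable for comparison with other formate runs.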